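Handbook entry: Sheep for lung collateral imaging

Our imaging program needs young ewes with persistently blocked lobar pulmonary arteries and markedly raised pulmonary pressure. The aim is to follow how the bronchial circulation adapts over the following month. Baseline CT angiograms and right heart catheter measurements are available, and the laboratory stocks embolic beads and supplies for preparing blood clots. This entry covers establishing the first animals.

1. Cut 30 sterile strands of size 0 silk to 15 cm per session, expecting to need 15–30. Length matters most, probably because long strands tangle in large arteries. Short pieces are no substitute, beads lodge peripherally, and clot dissolves. Add nothing else.
2. Begin with an approved pilot. The recipe rests on limited experience in young male pigs, so doses and thresholds need checking in ewes.
3. Maintain normocapnia on room air to avoid distorting vascular tone.
4. Fit a long 6 Fr sheath with a Y-connector and pressure catheter so you can monitor dosing. Flush each strand separately and forcefully with 10 mL of saline.
5. Embolize left, right and left, a week apart, to stage the load. Map and spare the right cranial supply, which takes redirected flow.
6. Halt above mean pulmonary pressures of 40, 45 and 50 mmHg, respectively. Halt sooner for complete occlusion, declining output or mean systemic pressure under 60 mmHg, because acute right ventricular failure can kill.
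7. Repeat angiography and catheterization four weeks later. Pigs reach roughly 50 mmHg, but sheep may differ.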